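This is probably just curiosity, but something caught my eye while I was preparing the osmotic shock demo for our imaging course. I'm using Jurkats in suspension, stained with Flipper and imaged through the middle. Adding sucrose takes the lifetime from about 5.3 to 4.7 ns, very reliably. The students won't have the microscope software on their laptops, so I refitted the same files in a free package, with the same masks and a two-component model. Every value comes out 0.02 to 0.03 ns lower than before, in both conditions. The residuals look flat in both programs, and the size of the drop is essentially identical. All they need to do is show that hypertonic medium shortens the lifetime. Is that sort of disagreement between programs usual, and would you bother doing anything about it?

Yes, that's usual, and I wouldn't chase it. Programs handle the instrument response, background, fitting window and weighting slightly differently, which easily accounts for 0.02 to 0.03 ns. Your offset is at most 5% of the 0.6 ns drop and cancels when you compare conditions.

Use the free package's numbers in the handout so the students' results match yours. Give them the version and settings, and specify which mean lifetime to report (usually the intensity-weighted one), because picking the amplitude-weighted mean by mistake would shift their values far more than changing programs did.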